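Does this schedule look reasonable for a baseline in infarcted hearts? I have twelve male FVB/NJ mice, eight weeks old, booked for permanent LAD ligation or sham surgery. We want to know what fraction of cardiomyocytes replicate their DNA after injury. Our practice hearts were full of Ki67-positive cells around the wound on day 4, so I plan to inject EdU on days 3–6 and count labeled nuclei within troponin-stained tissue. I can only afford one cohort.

**Best answer:** Move your injections to days 12–15. Those Ki67-positive cells are mostly interstitial and inflammatory cells, and cardiomyocytes in this model peak much later. Each EdU dose marks only cells replicating shortly afterward, so your schedule would catch about a tenth of the peak or less. You could easily mistake that for no response.

1. Give 200 µg EdU intraperitoneally once daily on days 12–15, including to the shams, and harvest on day 17.
2. Cut five sections 500 µm apart, beginning at the ligature.
3. Hybridize a Tnnt2 intronic RNAscope probe, ideally with 20 probe pairs, and then develop the EdU. This probe marks the nucleus itself. Your troponin antibody stains cytoplasm, which lets neighboring interstitial nuclei pass as myocytes.
4. Calculate 100 × double-positive nuclei / all probe-positive nuclei for each zone. Include the surviving myocytes inside the infarct. Expect only about 2% there and 0.5% in the border zone.
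5. Aim for roughly 1,300 infarct and 5,500 border nuclei. Relative counting error is about 1/√k for k positives, so these totals give around 20%. Your replicates are the mice.
6. Check that myocytes in shams and remote muscle are nearly all negative, and that interstitial cells took up the label. If delivery worked but myocytes near the injury are blank, suspect timing first.

Don't report the result as cell division. To look for mitosis, co-stain for phospho-histone H3 and require condensed chromosomes, because scattered foci may mean only late G2.

The evidence for these exact days is thin, although your mice match the model it applies to. If you later change strain, sex, age, injury or treatment, first try staggered four-day windows across three weeks, with a fixed dose and delay to harvest.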